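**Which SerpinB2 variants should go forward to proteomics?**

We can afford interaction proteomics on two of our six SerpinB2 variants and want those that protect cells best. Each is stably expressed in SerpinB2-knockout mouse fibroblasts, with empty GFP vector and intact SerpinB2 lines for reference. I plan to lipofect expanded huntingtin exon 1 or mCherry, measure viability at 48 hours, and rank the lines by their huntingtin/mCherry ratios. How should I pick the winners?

Change the denominator before ranking, or you could reject your best variants. The mCherry plasmid alone kills empty-vector knockout cells, and restoring SerpinB2 prevents this. A variant that improves survival with both plasmids could therefore score no better than empty vector.

Include reagent-only wells for all eight lines, and confirm similarly good transfection. Counting floating cells too, divide each line's huntingtin and mCherry viabilities by its reagent-only viability. Display both values, and send forward the two variants that move survival furthest from the empty-vector level towards that of intact SerpinB2.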